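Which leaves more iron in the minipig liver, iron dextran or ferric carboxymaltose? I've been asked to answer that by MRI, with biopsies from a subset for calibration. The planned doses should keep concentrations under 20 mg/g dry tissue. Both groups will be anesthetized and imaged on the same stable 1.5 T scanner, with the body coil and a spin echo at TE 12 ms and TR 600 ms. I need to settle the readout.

I'll use the undivided liver mean, fitting ln(biopsy iron) as a straight-line function of it and exponentiating the predictions. My habit would be to normalize to muscle, which suits TR 1200 ms. However, at our echo time, TR 300–1000 ms and no more than 34 mg/g, normalizing loosens the fit in minipigs on one or more 1.5 T scanners. At our TR, I'd expect it to cost a few hundredths of R².

Raw units belong to one setup, so I'll lock the coil and gain, watch a phantom for drift, and compare the formulations on one shared liver-signal calibration.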